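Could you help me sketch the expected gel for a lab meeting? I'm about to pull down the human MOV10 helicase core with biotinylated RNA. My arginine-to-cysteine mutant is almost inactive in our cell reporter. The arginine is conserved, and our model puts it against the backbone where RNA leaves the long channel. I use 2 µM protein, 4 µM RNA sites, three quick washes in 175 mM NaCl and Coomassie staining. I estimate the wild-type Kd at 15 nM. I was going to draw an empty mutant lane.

Draw that band as strong as wild type, or a little lighter. You have removed one exposed contact from a channel that keeps many others, and your reagents are far above the Kd. The reporter could fail for reasons that barely affect bead capture.

Start with the arithmetic. Add protein P, sites R and Kd to get S, then compute the bound fraction, [S − sqrt(S² − 4PR)]/(2P). Your wild type comes out near 99%, and a mutant binding ten times more weakly still reaches 93%.

Next, time your washes identically. Without rebinding, retention falls as exp(−koff × t), with koff the off-rate and t the time. Emptying the lane would take rapid release, which I wouldn't assume from 175 mM salt.

Divide each band by its input, then measure on- and off-rates by biolayer interferometry, since matching bands can conceal different affinities. Experience with such mutants is mixed, so this also checks my prediction.

Finally, test partner binding, and make the serine version in case the new cysteine forms disulfides.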